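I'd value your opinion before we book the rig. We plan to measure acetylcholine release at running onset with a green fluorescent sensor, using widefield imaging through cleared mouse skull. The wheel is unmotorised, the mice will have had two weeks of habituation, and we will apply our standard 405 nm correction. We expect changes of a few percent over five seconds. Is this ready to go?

Most people would ask about stress from forced exercise, but your habituated mice will run by choice. What concerns me is that the event you are studying can also alter the material you are looking through. Any optical change it causes arrives on cue, survives averaging and gets credited to the reporter.

Gel chemists encounter this when following crosslinking by fluorescence. Their reagents also reduce the glow of tissue matrix in the gel, possibly by oxidising it, so they need matrix-only wells that undergo the full reaction.

For you, running is the trigger and blood is the changing material. It absorbs both excitation and emitted light, so you could overestimate early release and invent a later drop.

I would wait. Through cleared skull, plain GFP can brighten rapidly at running onset, perhaps from vessel constriction, and then dim slowly. A 405 nm reference cannot be trusted untested, because that light is absorbed and penetrates differently. I suspect your sensor is affected too, though the size needs measuring.

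Add GFP-only mice with matching expression pattern, surgery and optics, and compare identically processed traces at similar speeds. If your correction works, theirs should be flat throughout the five seconds. Claim release only where the sensor clearly exceeds them. Glass windows largely remove the fast component, but you would still need these mice for the slow one.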